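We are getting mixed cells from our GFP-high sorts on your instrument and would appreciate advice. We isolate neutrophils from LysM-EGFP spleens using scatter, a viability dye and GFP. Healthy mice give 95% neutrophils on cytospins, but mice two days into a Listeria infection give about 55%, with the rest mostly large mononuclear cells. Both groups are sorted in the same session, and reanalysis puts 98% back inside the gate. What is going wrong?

The extra cells are most likely inflammatory monocytes. LysM-EGFP labels monocytes and macrophages as well as neutrophils. In healthy spleen, neutrophils are bright and monocytes intermediate, but in established Listeria infection the two express similar levels, so your gate also collects the many recruited Ly6C-high monocytes. Their scatter can overlap too. Your 98% reanalysis and clean healthy samples suggest the sorter is collecting what the gate specifies.

The fix is to add Ly6G (clone 1A8), CD11b and Ly6C. Avoid Gr-1, which also recognizes Ly6C. Block Fc receptors with anti-CD16/32 for ten minutes, then stain for 20 to 30 minutes on ice. Ly6G-APC, CD11b-PE-Cy7 and Ly6C-BV421 work well with bright GFP, provided your lasers and viability dye suit them. Gate live singlets, then collect CD11b-positive, Ly6G-high, Ly6C-intermediate cells. Drop the GFP-high gate, which could exclude dimmer neutrophils. Check the gates on infected spleen, since immature neutrophils express less Ly6G.

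To confirm the cause, stain one infected sample and plot Ly6G against Ly6C within your existing gate. I'd expect a Ly6G-negative, Ly6C-high population approaching 45%. Sort both populations and compare cytospins. The GFP overlap may vary with dose and timing, so also overlay GFP histograms of all antibody-defined neutrophils and monocytes at identical settings. Expect separate peaks in healthy spleen and largely overlapping ones after infection.

If the mononuclear cells are Ly6G-low or intermediate, consider immature neutrophils, whose unsegmented nuclei can look monocytic. CD115 or CCR2 staining favors monocytes, while CD101 helps distinguish mature neutrophils from immature ones. Keep samples cold because CD115 is readily lost. Decide whether you want the immature cells before tightening the gate, as they are part of the response to infection.

Less likely, neutrophils and monocytes are being sorted as doublets. Tight singlet gates, 2 mM EDTA and filtering just before sorting will reduce that.

If your assay requires neutrophils without bound antibody, use a negative-selection kit before the GFP sort, and verify purity on infected spleen, since GFP won't reliably remove leftover monocytes. Raising the GFP threshold alone will probably cost yield without separating the populations.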